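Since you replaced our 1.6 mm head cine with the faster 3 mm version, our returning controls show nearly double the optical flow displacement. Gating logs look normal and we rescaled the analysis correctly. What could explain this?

The likeliest explanation is measurement bias from the larger voxels. Above about 1.8 mm, phase-based optical flow can overestimate displacement even with matched matrix size and smoothing. Brain pulsation of 0.1 to 0.2 mm is a tiny fraction of 3 mm, and each voxel now has about 6.6 times the volume if both scans are isotropic.

1. Partial volume is the suspected mechanism, though unproven. It mixes pulsating CSF and vessel signal into tissue, and optical flow can read the brightness changes as motion. If so, excluding boundary voxels should reduce the excess.
2. Windows and smoothing specified in voxels now reach nearly twice as far, even with correct output scaling. Match them in millimetres where possible, and pad the images to a common matrix if it determines your filters.
3. The faster sequence may also differ in contrast, acceleration or temporal resolution. Compare the protocol printouts and restore what you can.

To separate these, reduce a few old 1.6 mm scans to 3 mm by cropping k-space, then rerun the analysis. If displacement doubles, resolution or analysis settings are responsible, and any excess left after matching the settings points to resolution. If it doesn't double, scan three to five controls with both protocols in one session to test the acquisition.

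Meanwhile, don't pool the protocols or apply a single correction factor, because the bias probably varies with anatomy. For longitudinal work, I would ask for the 1.6 mm scan back, with more acceleration if needed and a paired check. Degrading the baselines to 3 mm may rescue existing comparisons if it reproduces the increase, although both sets of values would then be inflated.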